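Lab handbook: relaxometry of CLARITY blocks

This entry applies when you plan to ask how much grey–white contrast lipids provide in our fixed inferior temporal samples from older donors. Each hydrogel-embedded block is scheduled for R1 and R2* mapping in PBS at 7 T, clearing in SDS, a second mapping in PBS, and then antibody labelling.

1. Before labelling, equilibrate in 47.5% thiodiethanol in PBS and scan again. This roughly restores the block's size and brings back some of the contrast that clearing almost erases.
2. Log volume at every stage. Cleared blocks swell up to threefold, so the PBS pair cannot isolate lipid removal.
3. Match temperature and settings, and repeat scans, to distinguish recovery from noise.
4. If either rate regains contrast, report both cleared states. Neither gives a lipid fraction, since thiodiethanol changes the solvent too. Head the results "Contrast lost with clearing".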